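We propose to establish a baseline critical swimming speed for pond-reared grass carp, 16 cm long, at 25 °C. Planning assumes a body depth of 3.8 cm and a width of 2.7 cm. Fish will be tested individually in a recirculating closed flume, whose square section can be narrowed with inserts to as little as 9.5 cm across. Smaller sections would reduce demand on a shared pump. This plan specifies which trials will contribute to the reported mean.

The baseline will come from a section with about 2% blockage, or from a compact section validated against it. The smallest insert will not be used, although its 9% blockage satisfies the conventional 10% limit. At that level, grass carp of this size fall nearly a quarter short of their critical speed at 2%, even with generous tail clearance. Bell–Terhune correction offsets only around a fifth of the deficit.

1. We will measure the fish and calculate cross-section as π × depth × width / 4. The planning dimensions give about 8 cm².
2. Dividing by 0.02 gives a reference area of about 400 cm², or 20 cm square. We will provide straightened, even flow and reserve nearly five times the pump flow that the smallest insert would need.
3. If that capacity is available throughout, all trials will use the reference. Otherwise, we will evaluate a 13 cm square, giving just under 5% blockage. This ceiling is chosen out of caution and has not been shown to be safe.
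4. Both sections will be 96 cm long, because insufficient length could depress both sets of speeds. Each will have its own velocity calibration. Temperature, acclimation, increments and fatigue criteria will be identical.
5. Size-matched fish will be allocated at random to the two sections. Agreement between two tight inserts will not count as validation, since 9% and 15% depress speed about equally.
6. Before testing, we will specify the smallest difference that would matter for the baseline. We will then estimate the difference in mean corrected speed with a 95% confidence interval. This analysis addresses the size of any gap and cannot explain its origin.

If the interval excludes every important gap, we will retain the compact section and correction for this species and size. If it is inconclusive, we will test additional fish. If compact speeds are clearly lower, we will report the baseline from the 20 cm section alone.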